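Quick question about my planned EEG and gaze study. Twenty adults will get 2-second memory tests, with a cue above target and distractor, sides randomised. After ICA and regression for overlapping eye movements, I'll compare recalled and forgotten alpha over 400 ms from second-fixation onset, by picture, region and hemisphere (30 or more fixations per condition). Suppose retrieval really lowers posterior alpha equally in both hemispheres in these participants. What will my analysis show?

Let's imagine we ended up with a misleading hemisphere effect, although the ICA and regression looked clean, and work backwards. Looking or attending to one side lateralises posterior alpha. That is real brain activity, so removing ocular artefacts would leave it in place. Randomising sides balances the trials we present, but we then sort them by outcome. If people do better with right-side targets, recalled and forgotten trials could contain different mixtures of leftward and rightward looks.

Now we can put rough numbers on it. Suppose accuracy is 75% for right-side targets and 65% for left, a generous bias for this display. Right-side targets then make up about 54% of recalled trials and 42% of forgotten ones. Only about 12% of the full difference between rightward and leftward looks leaks into our memory contrast. If that difference were 10% of alpha power in each hemisphere, we would get an error of about 1%. A substantial false asymmetry would need a much stronger side bias, shared across participants, and nothing here suggests one. The error also has opposite signs in the two hemispheres, so it largely cancels in the main memory effect. Tabulating look direction by outcome would readily expose an exception.

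We might also worry that lucky guesses count as recalled in a two-choice test. If we classify by accuracy alone, they will shrink the difference, but they will neither reverse it nor favour a hemisphere. The 400 ms window holds about four alpha cycles, which is enough for estimating band power.

We should therefore expect lower posterior alpha for recalled than forgotten trials, of similar size on both sides. The analysis should show a memory effect, strongest over posterior regions, with no meaningful memory-by-hemisphere interaction.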